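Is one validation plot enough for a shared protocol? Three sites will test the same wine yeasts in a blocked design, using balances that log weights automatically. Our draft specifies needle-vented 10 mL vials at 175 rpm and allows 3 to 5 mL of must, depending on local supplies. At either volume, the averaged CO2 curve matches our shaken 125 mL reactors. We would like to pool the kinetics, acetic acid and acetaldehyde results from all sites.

Fermentations can share a mean CO2 curve and still produce very different wines. CO2 reflects the bulk conversion of sugar, so minor products can shift greatly without visibly changing it. Averaging also conceals disagreement between vials.

Change the protocol to exactly 5 mL, incubated without agitation. Of the arrangements tested, this gives the tightest replicates. Shaking loosens agreement, with oxygen uptake the likely reason. Your volume allowance makes matters worse: a site shaking 5 mL will tend to get reduced acetic acid, while one shaking 3 mL can expect acetic acid and acetaldehyde far in excess of normal wine. You would mistake fill volume for a site effect.

Support for this ranking is narrow, and it has not held uniformly across laboratories, so have each site check it as follows.

1. Set up four strains with six replicates in each of three conditions: still 5 mL, shaken 5 mL and shaken 3 mL.
2. Use sterile-filtered must, 2 × 10⁶ viable cells/mL, tight caps, 26G vents and 24 °C.
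3. Log at least two or three weights a day, express losses per litre, and apply loess smoothing with span 0.45.
4. Call the time to 2 g/L the lag. Deduct it from the times to 35%, 50% and 80% of expected CO2, which is 0.482 × initial sugar in g/L.
5. Measure metabolites after confirming residual sugar below 1.5 g/L.
6. Obtain each trait's CV (100 × standard deviation / mean) within strains, and average it across them. Make one total for kinetics and another for metabolites, and prefer the condition with the smallest totals. The CV of final CO2 loss should stay below roughly 3%.
7. Inspect actual concentrations as well. Typical wine has about 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid, and an excess of both across strains points to too much air.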